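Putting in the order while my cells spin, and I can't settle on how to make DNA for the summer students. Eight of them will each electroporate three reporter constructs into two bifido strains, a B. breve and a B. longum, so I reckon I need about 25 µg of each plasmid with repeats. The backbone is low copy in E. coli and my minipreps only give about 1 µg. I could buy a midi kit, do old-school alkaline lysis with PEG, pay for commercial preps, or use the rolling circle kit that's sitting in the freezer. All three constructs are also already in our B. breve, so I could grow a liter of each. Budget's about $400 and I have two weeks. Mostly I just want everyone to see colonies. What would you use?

I'd buy a midi kit and prep all three from a dam/dcm-negative E. coli, since ordinary cloning strains add methylation that some bifidobacteria restrict. Borrow the strain or add competent cells to today's order, and transform it with your verified minipreps. A small kit should fit your budget, and it gives you clean, low-salt DNA with little fuss.

Grow 250 to 400 mL of selective LB per construct and follow the low-copy protocol, with the extra lysis buffer it calls for. If your minipreps come from about 5 mL, expect roughly 30 to 60 µg each, possibly less from this host. Wash the pellets well with 70% ethanol, dissolve in water at 200 to 500 ng/µL, and check them by digest.

Finish within the first week so you can try all six combinations yourself, with no-DNA controls, using the students' batch of frozen cells. Compare 200 ng and 1 µg, recover anaerobically for about three hours, and allow two to three days for colonies. Include the DNA that worked in B. breve before, and switch to its host if it does clearly better. B. longum is the one to watch, because its restriction systems may reject DNA that your B. breve accepts. If it gives nothing, make B. breve the main exercise and B. longum the comparison.

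I wouldn't grow the liters of B. breve. Yields are usually poor, and its methylation protects the plasmid going back into that strain but may do nothing for B. longum, or even give fewer colonies than unmethylated DNA. A small lysozyme-treated prep is a useful rescue if counts in that same B. breve are low, though. Leave the rolling circle kit in the freezer, since its branched concatemers are a poor bet for these cells. PEG preps are fine if you need to save the money, provided you desalt thoroughly. Commercial preps make sense if you have no bench time, but check the host strain, low-copy surcharges and turnaround.

On the day, give each student their own DNA aliquots and have them plate both 100 µL and the spun-down remainder. Keep your pilot plates in the fridge so that anyone whose cuvette arcs still has colonies to look at.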